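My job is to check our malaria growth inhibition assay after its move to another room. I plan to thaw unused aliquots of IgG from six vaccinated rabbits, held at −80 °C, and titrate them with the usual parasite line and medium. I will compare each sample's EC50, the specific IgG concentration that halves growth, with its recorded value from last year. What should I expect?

This sets present results against past ones, which can mislead when the source of the material changes too and the error bars ignore it. I know that separate rabbit cohorts can give EC50s two- to threefold apart after the same vaccine, so a stored comparator is a poor basis for judging newly immunized animals.

But that shift has to enter through different animals, and both of my numbers in each pair come from one preparation of IgG. Whatever its cohort contributed is in both. Monitoring an assay is just what an archive is good for.

If the assay and aliquots are sound, I expect roughly the recorded values, within our normal run-to-run scatter. I will run the six as planned and plot new against old log EC50. A consistent offset would send me looking for measurement drift or storage damage.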